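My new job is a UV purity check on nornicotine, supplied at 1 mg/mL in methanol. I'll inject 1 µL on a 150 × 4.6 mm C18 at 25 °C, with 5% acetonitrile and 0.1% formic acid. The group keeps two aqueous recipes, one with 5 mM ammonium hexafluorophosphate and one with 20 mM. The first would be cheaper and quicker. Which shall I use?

This polar base will owe its retention to an additive that its own solvent lacks. Making that additive scarce may leave the band vulnerable to even a minute injection, so I shouldn't choose on retention time alone.

I know that nicotine at 5 mM can give crooked peaks that change between runs from just 1 µL in methanol, below 0.1% of the void volume. The cause is unknown, so for nornicotine this is only a suspicion. Still, they are close relatives, and a false shoulder would make me understate the purity.

I'll take the 20 mM recipe, at which nicotine copes with that injection, and lay six traces of the real sample over one another. Their shapes should coincide. If they don't, I'll compare an equal load prepared in mobile phase to see whether methanol is to blame. I would use 5 mM with methanol only if I had to, starting at 0.5 µL and checking the overlay again.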